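Dear student,

Seeing a model match a mutant's rapid takeover of a continuous culture, you might trust its estimate of how often that mutant appears. But a model that steps through separate generations can get the advantage right and the appearance rate several times too high, because that rate compensates for its faulty timing. Agreement with data can be bought by distorting whatever remains adjustable.

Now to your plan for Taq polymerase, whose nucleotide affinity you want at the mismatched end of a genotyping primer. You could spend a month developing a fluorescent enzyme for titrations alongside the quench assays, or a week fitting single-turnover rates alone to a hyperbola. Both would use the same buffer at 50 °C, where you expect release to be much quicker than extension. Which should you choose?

The shorter route also asks a simplified mechanism to deliver a quantity you never observe. One-site binding stands where separate generations stood, and the midpoint does the compensating. An overlooked boost at high nucleotide would make the mismatch seem more damaging to binding than it is. The culture modeller can calibrate the bias by simulating a known apparatus, but you don't know your true mechanism, so you need measurements.

I would spend the month. A convincing hyperbola can have a midpoint several to more than ten times the net Kd even when chemistry is slow, possibly owing to a second, activating nucleotide. That is reason to check Taq, though it gives you no correction factor. Confirm that labelling spares activity and fidelity, then titrate with a dideoxy primer and more DNA than enzyme. Compare blocked and extendable primers by stopped-flow, and require a single global fit to account for these results and the quench data. Give the net Kd and the kinetic midpoint as separate numbers.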